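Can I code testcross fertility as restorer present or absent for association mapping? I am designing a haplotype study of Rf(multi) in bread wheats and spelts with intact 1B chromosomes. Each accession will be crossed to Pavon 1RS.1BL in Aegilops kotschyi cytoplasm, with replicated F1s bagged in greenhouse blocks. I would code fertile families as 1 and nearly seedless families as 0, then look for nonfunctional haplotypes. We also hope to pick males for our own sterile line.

Your ones are fine, but the zeros need another generation. Some wheats and spelts give almost no seed in this F1, while first-backcross plants carrying their 1B set about 2 seeds per spikelet, the normal figure for one restorer copy. The dose is identical in both generations. The F1 background may conceal a working allele. Replication only measures the same genotype again, so you could confidently label a functional haplotype as dead.

Here is what I would do.

1. Keep the nearly sterile F1s and use them as females with the Pavon 1RS.1BL maintainer.
2. Screen the seedlings with markers for both 1BS and rye 1RS, keeping those with one intact 1B and one translocation. Translocation homozygotes lack the arm you are testing.
3. Grow the selected plants with a single-copy restorer, the sterile tester and a normal-cytoplasm control. Bag before anthesis and divide seeds by spikelets at maturity.
4. Remove from the absent class any accession whose carriers reach the single-copy level. Store the F1 and backcross scores separately, as I would not assume that the later one ranks allele strength any better.
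5. Where carriers remain sterile, try additional backcrosses and another tester.

Choose your males by a direct test. A chromosome that recovers in Pavon can give normal single-copy set, partial set or no seed with a different sterile line. Cross each candidate and a known restorer onto your own female, and grow both F1s in the same season as the candidate's selected backcross plants. If the candidate's F1 alone falls short of the single-copy level, record its restoration as background dependent and pass it over for that hybrid.

For the mapping file, enter nearly seedless families as missing for restorer presence, and run the haplotype analysis once their backcross scores are in.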